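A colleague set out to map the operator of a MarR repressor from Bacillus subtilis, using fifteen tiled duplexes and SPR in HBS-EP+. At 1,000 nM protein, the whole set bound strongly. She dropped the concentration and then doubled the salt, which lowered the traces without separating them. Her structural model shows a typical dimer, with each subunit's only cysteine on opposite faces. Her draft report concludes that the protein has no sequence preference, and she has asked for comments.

The conclusion is premature, because all the runs lacked reductant. Cysteines on opposite faces cannot pair inside one dimer, but they are free to bond with adjacent dimers. Oxidized repressor can produce high responses across an entire promoter, probably through the mass of these multimers. Neither dilution nor salt undoes a disulfide, so oxidation should have been tested first.

I recommend the following work.

1. Pre-reduce the protein and return to the original conditions, with DTT as the only change. Both running and dilution buffer should be 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA, 0.05% Tween 20 and fresh 1 mM DTT. If binding narrows to a few duplexes, oxidation was probably obscuring the site.
2. In that buffer, cover 10, 100 and 1,000 nM and add an unrelated probe. Occupancy at concentration C is C/(C + KD), so staying dilute could lose a weak operator.
3. Take reference-subtracted readings near the end of each injection. Calculate %Rmax = 100 × response/Rmax, where Rmax = captured DNA response × (dimer mass/probe mass) × 0.78. Values far beyond 100% suggest multimers or more than one site.
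4. Truncate the positive duplexes and align them to define the operator.
5. Run reduced, untreated and peroxide-treated protein on nonreducing SDS-PAGE. Upper bands that vanish on reduction would support disulfide linkage.
6. Prepare future batches with 1 mM TCEP, and still include DTT from the very first screen, as carryover is unreliable.

Should reduction leave the pattern intact, she can turn to electrostatic binding, aggregation and binding to the chip. That outcome is possible, since this behavior is documented for just one protein.

The report should also avoid reading the larger oxidized signals as tighter binding or cellular redox sensing. A regulatory claim would need target transcript measurements under oxidant and in a cysteine-to-serine mutant, with a check that the mutant still binds DNA.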